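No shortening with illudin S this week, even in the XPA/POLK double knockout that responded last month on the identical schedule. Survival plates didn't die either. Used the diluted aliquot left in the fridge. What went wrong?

The fridge aliquot has most likely lost activity. Losing both fiber shortening and killing in a previously sensitive line points to the drug, and dilute working solutions are less dependable than frozen stock, especially in medium.

These are the causes to consider, in order:

1. The diluted drug deteriorated. Make a fresh dilution from concentrated DMSO stock on the day, and keep single-use aliquots at −20 or −80 °C, protected from light.
2. The dilution was wrong or the parent stock has gone off. Check the arithmetic against last month's notes, then try an unopened vial.
3. The cells have changed through a mix-up or overgrowth by resistant cells. Thaw an early passage and confirm both knockouts. Reduced PTGR1, which activates illudins, could also cause resistance.

To separate these, treat the double knockout in a 96-well plate with old and fresh drug at 0.3, 1 and 3 times your usual dose, include vehicle, and read viability at 72 hours. Add a low UV-C dose, around 2 J/m², on separate dishes alongside parentals, since XPA-deficient cells should be clearly more sensitive.

If only fresh drug kills, discard the aliquot and repeat the fibers. If neither kills but UV sensitivity remains, replace the stock first. If UV sensitivity has gone too, go back to frozen cells.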